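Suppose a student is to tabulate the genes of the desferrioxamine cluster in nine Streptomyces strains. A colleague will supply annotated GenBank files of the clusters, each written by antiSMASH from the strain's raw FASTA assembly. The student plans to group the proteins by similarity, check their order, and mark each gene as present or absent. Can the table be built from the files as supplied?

The answer depends on which program called the genes. Default Prokka deletes coding sequences that overlap a predicted RNA on either strand, and antiSMASH, given that annotation, shows them as missing. Such files need replacing with runs on unannotated DNA.

These files, however, came straight from FASTA. For all nine strains antiSMASH called the genes itself, so Prokka's filter never touched them and calling them again would only repeat the work. The student should build the table from the colleague's files, confirming any empty cells with tblastn as usual.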